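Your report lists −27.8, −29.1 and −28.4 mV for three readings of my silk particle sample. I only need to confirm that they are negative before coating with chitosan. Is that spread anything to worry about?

No, that spread is normal. Your readings average −28.4 mV with a standard deviation of about 0.7 mV, and repeat zeta readings commonly differ by a millivolt or two. The particles are clearly negative, so go ahead with the coating.

If you don't already have a protocol, this is a reasonable starting point:

1. Dissolve low molecular weight chitosan at 1 mg/ml in dilute acetic acid, adjust to pH 5 to 5.5 and filter. Stay below about pH 6 to keep it soluble.

2. Suspend the particles at about 1 mg/ml in 10 mM acetate at the same pH. Wash out any phosphate first, since it can aggregate chitosan. Silk becomes less negative as the pH falls, so take a baseline reading in this buffer.

3. Add the particles dropwise to an equal volume of stirred chitosan and mix for 30 to 60 minutes. This order keeps chitosan in excess and limits bridging between particles.

4. Spin gently, wash twice in the acetate buffer and measure again. A zeta potential of roughly +20 to +40 mV with only a modest size increase indicates a good coating.

If the particles clump or read near zero, use more chitosan or a more dilute particle suspension. Avoid checking them in PBS, where even well coated particles can read close to neutral.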